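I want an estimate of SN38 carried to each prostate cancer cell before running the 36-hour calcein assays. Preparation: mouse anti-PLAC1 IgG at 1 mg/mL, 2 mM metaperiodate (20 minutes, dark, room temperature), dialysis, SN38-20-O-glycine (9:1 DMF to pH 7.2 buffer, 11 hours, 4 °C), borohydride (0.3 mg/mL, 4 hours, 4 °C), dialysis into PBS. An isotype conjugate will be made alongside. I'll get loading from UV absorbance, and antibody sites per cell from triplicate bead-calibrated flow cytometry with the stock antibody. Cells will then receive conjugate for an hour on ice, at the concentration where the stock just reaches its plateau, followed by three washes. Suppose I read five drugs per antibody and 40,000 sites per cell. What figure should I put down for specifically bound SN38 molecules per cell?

The obvious figure is 5 × 40,000 = 200,000 SN38 molecules per cell, which assumes that the conjugate binds as well as the stock antibody.

Mild periodate mainly oxidises Fc glycans, away from the binding sites, and dilute borohydride is usually tolerated. The coupling step is the problem. Eleven hours in 90% DMF is likely to unfold or aggregate much of an IgG, even in the cold, since conjugations normally use only about 10–20% cosolvent. UV loading counts drug on inactive antibody too, and the isotype conjugate reports only nonspecific binding. Because the dose only just saturates with stock antibody, there is no excess to make up for a smaller active fraction, and weakened binders will also be lost in the washes.

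So 200,000 is only a ceiling, and the real figure could be far lower. Before entering a value, I'll remove aggregates, remeasure loading and titrate the conjugate itself by calibrated flow, then multiply loading by the isotype-subtracted antibodies bound at the working dose. If binding is poor, I'll remake it with much less DMF.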